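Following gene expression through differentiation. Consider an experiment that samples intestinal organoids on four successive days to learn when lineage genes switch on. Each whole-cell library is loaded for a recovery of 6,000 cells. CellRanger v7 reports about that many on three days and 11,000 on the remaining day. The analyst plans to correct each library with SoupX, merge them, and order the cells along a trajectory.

One library has nearly twice its expected cells. If the excess is empty droplets, SoupX may subtract several times too much, creating a false dip in expression that day. A separate low mode in the log-UMI histogram warrants rerunning with `--force-cells=7200`, increased as needed to leave part of that mode visible. Barcodes below the library's own trough are then removed, unless they express distinctive markers. Reclustering and SoupX, supplied with every raw droplet, follow. Support for this practice is narrow, so the estimate should hold steady across nearby caps before any trajectory is fitted.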